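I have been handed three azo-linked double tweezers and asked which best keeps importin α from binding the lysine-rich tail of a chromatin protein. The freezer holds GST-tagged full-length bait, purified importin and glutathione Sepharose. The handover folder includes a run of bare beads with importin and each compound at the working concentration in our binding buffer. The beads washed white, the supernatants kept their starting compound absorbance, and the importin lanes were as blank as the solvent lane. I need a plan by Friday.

I will run the ordinary competition pull-down, adding compound before importin and comparing replicate bands, normalised to bait, against solvent. Tweezers like these can mislead when they stick to Sepharose, which depletes free compound or tethers prey and so favours whichever one stays off the resin. That would send me to anisotropy titrations in solution. But the folder shows that all three remain dissolved and none brings importin onto bare beads under my conditions. A weaker band can therefore be read as inhibition, and I have no need to order a labelled peptide.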